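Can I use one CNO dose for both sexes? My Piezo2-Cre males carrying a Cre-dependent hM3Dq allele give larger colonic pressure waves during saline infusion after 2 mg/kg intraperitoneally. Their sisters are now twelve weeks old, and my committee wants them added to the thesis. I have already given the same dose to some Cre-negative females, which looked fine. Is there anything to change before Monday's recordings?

Please don't dose the double-transgenic sisters. That amount kills females of this cross, and even doses above roughly 0.01 mg/kg cause prolonged labored breathing. Intrathecal CNO causes dyspnea too, possibly by activating lung afferents. Neither your males nor your Cre-negative females tell you what is safe.

You need a new cohort in which only colonic afferents get the receptor. Take Piezo2-Cre mice lacking the hM3Dq allele, because adding virus to your present animals leaves the danger in place. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline. Inject four sites in the muscle wall along 1 cm of colon, about 3 cm from the anus, avoiding vessels and lumen.

After two months, record a baseline, give 2 mg/kg CNO intraperitoneally, and record again within one to two hours. This advice rests on one laboratory's work, so pilot the timing and watch breathing. Confirm mCherry in T13–L2 and L6 ganglia, with none in L4.

Prepare males identically as positive controls. Your females may show no sensitization, which alone is no reason to raise the dose.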